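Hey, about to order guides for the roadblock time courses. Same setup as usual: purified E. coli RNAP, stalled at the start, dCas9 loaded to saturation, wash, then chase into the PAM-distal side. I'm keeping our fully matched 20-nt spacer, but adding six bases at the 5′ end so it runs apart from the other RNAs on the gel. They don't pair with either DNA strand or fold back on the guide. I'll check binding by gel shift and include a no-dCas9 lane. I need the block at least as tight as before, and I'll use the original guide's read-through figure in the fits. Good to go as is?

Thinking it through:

The spacer match is unchanged and the extra bases cannot pair, so I would expect the new guide to load and bind. Saturating dCas9 and washing should take care of modest differences in association, and you have ruled out a hairpin or a longer hybrid.

But the position of the addition bothers me. The guide's 5′ end sits at the PAM-distal edge of the R-loop, exactly where your polymerase arrives. That is the more permissive orientation, where RNAP can get through as the distal hybrid gives way and the DNA strands reanneal. Read-through should therefore be sensitive to the stability of those last few base pairs. An unpaired tail still has to be accommodated by the protein, and it could loosen that end of the R-loop or change the contact with RNAP. So the six bases may alter the very thing you are measuring. I think a weaker block is the likelier direction, though I cannot be sure of that or predict the size.

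Would your controls notice? The gel shift reports binding, which depends mostly on the PAM and seed, so it could look perfect while the distal end opens more easily. The lane without dCas9 shows unobstructed transcription and says nothing about whether the two guides block equally. Borrowing the original read-through figure would then push any difference into your other fitted parameters.

I would not go ahead as is. Keep the original 5′ end and put the extra bases at the 3′ end, after the scaffold, where they are much less likely to affect the collision. Then run one chase beside the original guide to confirm the block is as tight, and use the new guide's measured read-through in the fits.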